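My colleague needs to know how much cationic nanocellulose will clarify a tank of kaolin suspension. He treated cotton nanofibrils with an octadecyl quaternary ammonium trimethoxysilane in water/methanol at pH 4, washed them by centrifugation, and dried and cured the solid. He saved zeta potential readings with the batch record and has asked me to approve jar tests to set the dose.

Most people would start by varying the dose, but this powder may carry no added charge. Washing before curing can strip essentially all silane applied at pH 4, probably because it has barely condensed. He should hydrolyze fresh silane at pH 8 for two hours, react it with fibrils at that pH for 24 hours, and then wash, dry, and cure. Evidence across fibril types is lacking, so he should confirm a positive zeta potential after ethanol washing. He can then check for aggregates, which this route encourages, and begin jar tests.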